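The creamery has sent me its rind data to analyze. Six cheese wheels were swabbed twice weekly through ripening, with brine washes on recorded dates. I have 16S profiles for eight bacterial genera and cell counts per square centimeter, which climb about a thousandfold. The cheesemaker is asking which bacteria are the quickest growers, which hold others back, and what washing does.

With a climb like that, I need to look at the counts before modeling percentages. I'll define N as each count over the grand mean and find its variance, since fold change alone won't settle the matter. A value well under 1 would reassure me. Anything around 1 or beyond rules out a league table of growers based on proportions.

That feels backward, because N enters the Lotka-Volterra equations only through interactions. Nevertheless, ignoring it can wipe out agreement on growth while leaving interactions largely intact. The washing effects should be safest of all.

This expectation comes from scant mouse gut evidence, and variances far beyond 1 are unexplored, so cheese needs its own check. I'll smooth with (p + 0.001)/1.008 and use the calmest genus found on every swab as denominator D. One ridge regression will predict Δlog(pᵢ/p_D)/Δt from earlier proportions and washing. Another will predict Δlog(Npᵢ)/Δt from earlier abundances and washing. I'll tune both by withholding entire wheels, subtract D's coefficients from the second, and correlate growth, interactions and washing separately. Even matching estimates will remain hypotheses about the rind.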